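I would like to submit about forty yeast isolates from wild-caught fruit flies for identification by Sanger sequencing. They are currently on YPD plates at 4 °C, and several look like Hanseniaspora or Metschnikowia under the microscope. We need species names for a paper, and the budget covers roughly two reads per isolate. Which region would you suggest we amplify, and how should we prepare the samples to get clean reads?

Amplify the D1/D2 domain of the 26S rRNA gene with NL1 and NL4, and sequence both directions. ITS often gives mixed reads in Metschnikowia.

Restreak to single colonies first. Heat a pinhead of fresh growth in 30 µL of 20 mM NaOH at 95 °C for ten minutes, spin, and use 1 µL per 25 µL PCR, with 35 cycles annealing at 52 °C. Confirm a single band around 500 to 650 bp, clean with ExoSAP or a column, and submit each primer separately. If amplification fails, dilute the lysate tenfold.

Compare against type strains, expecting at least 99% identity. Close Hanseniaspora relatives may need ITS too, and pulcherrima-group Metschnikowia are often best reported at clade level because their rRNA copies vary. Freeze glycerol stocks from the colonies you sequence.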